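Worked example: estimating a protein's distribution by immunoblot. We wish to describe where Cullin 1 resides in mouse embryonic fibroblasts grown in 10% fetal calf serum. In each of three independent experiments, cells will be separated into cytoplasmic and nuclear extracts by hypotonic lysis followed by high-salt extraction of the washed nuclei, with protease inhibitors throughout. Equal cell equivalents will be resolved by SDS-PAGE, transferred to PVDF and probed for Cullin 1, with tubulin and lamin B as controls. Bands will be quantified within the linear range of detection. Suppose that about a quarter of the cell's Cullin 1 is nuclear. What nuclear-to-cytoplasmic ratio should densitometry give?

With equal cell equivalents loaded, each lane represents its compartment's share of the protein from the same number of cells. If one quarter of Cullin 1 is nuclear, three quarters is cytoplasmic, and linear detection should preserve that proportion. No correction for compartment volume or total protein is needed.

The main concern is exchange between fractions. Carrying 5% of the cytoplasmic pool into the nuclear extract would raise the ratio from 0.33 to about 0.40, and reaching equality would require a third of that pool. Washing the nuclei makes contamination on that scale unlikely, and tubulin would reveal it.

In the other direction, losing 10 to 20% of the nuclear pool to the cytoplasmic extract would lower the ratio to about 0.29 to 0.25. Lamin B reports nuclear fragments but, being largely insoluble, cannot exclude leakage of soluble protein. However, Cullin 1 is about 90 kDa and resides mostly in larger complexes, so it should escape slowly from intact nuclei during a brief, cold lysis. High salt should then recover most of it. Modest losses would shift the estimate without changing the description.

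Densitometry should therefore give a nuclear-to-cytoplasmic ratio of about 1:3, or 0.33, with the neddylated and unmodified bands summed if they resolve. This indicates that Cullin 1 is mostly cytoplasmic by amount, with a substantial nuclear pool.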